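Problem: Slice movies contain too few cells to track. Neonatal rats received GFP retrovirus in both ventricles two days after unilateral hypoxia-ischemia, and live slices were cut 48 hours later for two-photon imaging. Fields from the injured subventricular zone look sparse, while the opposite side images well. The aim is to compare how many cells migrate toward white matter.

Likely cause: The injury killed many of the dividing progenitors that the virus would have labeled. Surviving stem cells expand but are too scarce to compensate, so sparse fields can occur with sound injections and optics.

Remedy: Count GFP cells in matched starting stacks and calculate R = injured / contralateral. Measure this locally, because existing evidence is limited. Record about 1/R times as many injured fields. To compare numbers of labeled migrants, multiply the injured-to-contralateral ratio of migrating fractions by R. A higher migrating percentage can still mean fewer migrants.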